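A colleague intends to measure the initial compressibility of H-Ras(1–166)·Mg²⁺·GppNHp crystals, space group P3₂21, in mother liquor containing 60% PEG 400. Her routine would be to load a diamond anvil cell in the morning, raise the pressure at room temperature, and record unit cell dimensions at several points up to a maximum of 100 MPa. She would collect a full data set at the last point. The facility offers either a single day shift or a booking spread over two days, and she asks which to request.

Most people would first try compressing directly and collecting on the same day, and that is the right choice for this experiment.

Pressure history does matter for these crystals when they have to go much higher. Driven continuously past 300 MPa, they lose their diffraction, whereas an overnight stop near 200 MPa allows good diffraction at 500 MPa and beyond. Why the stop helps is unknown. Her series, though, ends at 100 MPa. That is only a third of the failure pressure and is below even the pressure at which such a stop would be made. She can keep to her routine.

1. She should load a crystal in its stabilizing medium together with a pressure marker, then take a few images to establish the starting cell and diffraction quality.

2. She should raise the pressure in small increments, because it is easy to overshoot such a modest target in a diamond anvil cell.

3. At each point, she should let the pressure settle and read it before and after the exposure. Over this narrow range, uncertainty in pressure can dominate the error in compressibility, so these readings deserve the most care.

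4. She should record only enough images to refine the cell at intermediate points, saving most of the X-ray dose for the end.

5. At 100 MPa, she should confirm that the spots are sharp and the cell dimensions are steady, then collect the full data set.

6. Finally, she should plot the natural logarithm of cell volume against pressure. The negative of the slope gives the crystal's average compressibility over the interval.

Nothing in this work calls for an extra night. She should request the single day shift.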